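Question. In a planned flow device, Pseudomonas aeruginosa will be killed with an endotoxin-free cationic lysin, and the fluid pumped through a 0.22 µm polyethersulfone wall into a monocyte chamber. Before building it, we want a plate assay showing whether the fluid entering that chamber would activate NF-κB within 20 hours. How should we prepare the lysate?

Model answer. Endotoxin in the enzyme stock would be most people's worry, but this stock has none. The subtler issue is that the obvious preparation, filtering, throws part of the sample away. If activity resides in that part, the remainder understates the total. With lysin-killed bacteria, a filter can remove the whole NF-κB signal, possibly by retaining lysin-bound aggregates.

That loss becomes an error only when the claim concerns everything released. This question concerns what crosses a 0.22 µm wall. Activity may well stay on the filter, but the device would hold it back too.

Filter as usual, through 0.22 µm polyethersulfone. Add 20 µL of filtrate to 180 µL containing about 50,000 reporter monocytes, testing several dilutions in triplicate with the normal vehicle, agonist and viability controls. Report the result as the activity of the fluid that passes the membrane.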